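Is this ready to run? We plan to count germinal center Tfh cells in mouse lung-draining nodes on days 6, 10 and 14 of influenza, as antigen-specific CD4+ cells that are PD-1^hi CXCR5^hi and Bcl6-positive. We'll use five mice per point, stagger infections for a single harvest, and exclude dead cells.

Cytometer drift would be the usual concern, but your single harvest removes it. I'm more concerned that one definition spans several stages, because markers that single out a cell type in one setting may be shared in another. In mouse colon, for instance, the standard dendritic cell gate also collects unusual macrophages. Your day 6 gate may similarly collect less differentiated helpers, making GC-Tfh cells seem to arrive early.

PD-1^hi CXCR5^hi cells can precede germinal centers while carrying just the Bcl6 level of intermediate PD-1+ CXCR5+ cells, with far more in that gate once centers mature. Not every lab finds this, so check before naming them. Hold the gates constant and replace percent positive with Bcl6 mean fluorescence, using naive and intermediate cells as references. Add germinal center B cell counts and GL7/IgD sections for each time point. Score GC-Tfh cells only when centers are present and Bcl6 is clearly above intermediate.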